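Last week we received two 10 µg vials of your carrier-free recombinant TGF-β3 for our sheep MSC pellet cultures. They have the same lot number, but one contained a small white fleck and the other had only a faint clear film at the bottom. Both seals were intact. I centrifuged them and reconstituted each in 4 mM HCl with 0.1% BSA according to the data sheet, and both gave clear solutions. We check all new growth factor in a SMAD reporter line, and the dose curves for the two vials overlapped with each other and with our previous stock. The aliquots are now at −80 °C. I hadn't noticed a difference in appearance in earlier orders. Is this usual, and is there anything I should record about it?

Yes, this is usual, and both vials are fine to use. Ten micrograms of carrier-free protein is very little material, and with no bulking agent it can dry as a fleck, a thin film or nothing visible at all. Small differences in drying and movement during shipping change its appearance even within a lot. Your clear solutions and overlapping dose curves show that you recovered equivalent activity, so no further testing is needed.

A short entry in your reagent log is enough:

1. Note the lot number, arrival date, intact seals and appearance of each vial.
2. Record the reconstitution date, buffer, concentration and freezer location.
3. Link the reporter curves, noting that both matched your previous stock.

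For the pellet cultures, treat the aliquots as one stock, avoid refreezing them and add the TGF-β3 to the medium just before feeding. If a future vial looks empty, spin and reconstitute it just as you did these.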